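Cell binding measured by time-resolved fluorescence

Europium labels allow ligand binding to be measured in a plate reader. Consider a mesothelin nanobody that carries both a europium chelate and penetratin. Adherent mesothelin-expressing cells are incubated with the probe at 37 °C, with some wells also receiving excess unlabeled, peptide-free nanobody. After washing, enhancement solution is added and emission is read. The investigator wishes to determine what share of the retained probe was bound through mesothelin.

Subtracting competed wells from uncompeted wells works only if the competitor leaves background binding unchanged. With penetratin conjugates, free nanobody can also reduce binding to cells that nominally lack the target. The difference may then exaggerate receptor binding, while incomplete competition may understate it, so it sets no bound in either direction. Neither cell-free blanks nor a competition plateau will detect displaceable background on cells. It must be measured directly.

First, and most importantly, prepare four sets of wells: positive cells without competitor (A), positive cells with it (B), negative cells without it (C), and negative cells with it (D). Use a mesothelin knockout of the same line if possible. Hold cell amount, probe and competitor concentrations, time and temperature constant.

Second, repeat this arrangement with labeled nanobody lacking the peptide. It should be almost entirely competed on positive cells and scarcely bind negative ones.

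Third, separate surface from internalized probe with a cold acid wash. Express each reading as a percentage of added probe per matched cell amount, using standards in the corresponding buffer, since acid can affect the label's signal.

Fourth, calculate:

Specific binding = (A − B) − (C − D).

Divide by A for the specific share. For independent means, the standard error of specific binding is the square root of the sum of the four squared standard errors. When C equals D, the formula reduces to ordinary subtraction.

Fifth, compare B with D. Agreement supports the estimate. If B is higher, competition may be incomplete or the backgrounds may differ, so titrate the competitor on both lines and call the answer approximate.

Every new peptide or stereoisomer requires its own controls. Where negative cells are unavailable, describe the signal only as blockable.

The underlying evidence is limited to one radiolabeled nanobody at 37 °C, and trace receptor on the negative cells remains possible. Behavior at 4 °C is untested, and the correction is unvalidated. Comparing C with D shows whether the effect occurs in a given assay.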